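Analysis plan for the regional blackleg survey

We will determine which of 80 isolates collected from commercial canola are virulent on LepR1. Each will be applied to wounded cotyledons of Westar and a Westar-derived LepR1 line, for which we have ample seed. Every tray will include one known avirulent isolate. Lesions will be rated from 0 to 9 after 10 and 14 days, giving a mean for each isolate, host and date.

Convention treats means above 6 as virulent, yet this background can weaken LepR1 enough for avirulent isolates to cross that threshold. Only some isolates are affected, so a passing tray control offers no guarantee.

High scorers will therefore remain unclassified until retested on Topas-LepR1, calibrated with one virulent and several avirulent references. A valid retest requires a score above about 8 on Topas by day 14. We will assign virulence where Topas-LepR1 scores approach those on Topas, and avirulence where they match the avirulent references. All remaining cases will be reported separately as undetermined.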